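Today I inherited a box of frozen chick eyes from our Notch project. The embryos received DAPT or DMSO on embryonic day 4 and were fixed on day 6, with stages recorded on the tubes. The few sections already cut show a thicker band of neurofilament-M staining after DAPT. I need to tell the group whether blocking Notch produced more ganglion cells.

Precursors of every neuronal class in early chick retina transiently express neurofilament-M and the RA4 antigen. That thicker band therefore tells me only about young neurons of mixed type. I cannot sort them by shape or location, since amacrine and horizontal precursors also migrate vitreally. Changing markers matters most.

First I will pair embryos by Hamburger–Hamilton stage, because day 6 covers stages 27–31 and labeling shifts considerably across them. Differentiation spreads outward, so I will cut 10 µm sections at one fixed position 50–600 µm from the optic nerve head.

Next I will stain with mouse anti-Islet1, starting at 1:50, rabbit anti-Prox1 at 1:5,000 and DAPI. Mouse anti-Hu C/D at 1:100 could replace Islet1, but it shows migrating cells better, so I must stick with one. Using thin confocal planes, I will tally Islet1-positive nuclei through the full retinal thickness, leaving out Prox1-positive horizontal cells.

I also need to drop choline acetyltransferase-positive cells or compare against Brn3a, whichever main marker I choose. Cholinergic amacrine cells become detectable on day 6, sit among ganglion cells and have Islet1 without Prox1. Their share is unmeasured, and DAPT might bring them on early.

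In both groups, I will confirm that Islet1 largely matches Hu C/D and avoids AP2α-positive cells, although AP2α cannot reveal cholinergic cells. To pair two mouse antibodies, I will dilute Islet1 to about 1:5,000, develop it with tyramide and then apply the second conventionally. A control must show that the ordinary secondary cannot detect the diluted Islet1.

I will call the results estimates, because the markers rest on mostly qualitative colocalization without lineage tracing. Any follow-up from day 7 onward will need a validated, more specific marker such as Brn3a, which may miss some ganglion cells.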